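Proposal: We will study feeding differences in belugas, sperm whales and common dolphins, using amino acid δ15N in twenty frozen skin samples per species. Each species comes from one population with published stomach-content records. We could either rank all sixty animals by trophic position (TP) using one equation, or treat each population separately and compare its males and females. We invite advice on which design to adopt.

Review: The first design assumes that one conversion means the same thing in three different animals. Calibration error is largely shared among like samples, but between unlike groups it can differ and pass for biology.

No equation here is safe from that. The conventional glutamic acid–phenylalanine version runs about two levels low in killer whales. The proline alternative gives plausible values in Norwegian killer whale skin, yet its performance in other labs' data is mixed. It tends to read low in sperm whales and, on thin evidence and for unknown reasons, high in belugas. A joint ranking could therefore put belugas well above sperm whales without any dietary basis.

I recommend the second design, with a validation stage. For each species, calculate TP = 1 + (Pro − Phe − 3.1)/4.5 and compare it with one plus the diet-weighted mean prey TP from the stomach records. Withhold TP wherever the disagreement is large. Elsewhere, compare the sexes within one population and tissue, and report absolute values as estimates, uncertain by about 1.5 levels at TP 4.

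Since sex differences may be modest, also try clustering each population's multi-amino-acid profiles, checking the groups against individuals of known diet where possible. Threonine should not be the contingency plan for skin.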